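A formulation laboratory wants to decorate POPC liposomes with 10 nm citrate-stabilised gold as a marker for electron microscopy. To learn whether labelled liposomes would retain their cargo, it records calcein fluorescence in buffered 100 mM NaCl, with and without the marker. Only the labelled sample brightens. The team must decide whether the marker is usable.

Rejecting the marker outright would blame gold for damage that may also require salt. To see why, write release as R = b + gG + sS + jGS, where b is background and G and S equal one when gold or salt is present, and zero otherwise.

The saline blank gives b + s. Subtracting it from the labelled sample leaves g + j, combining gold's own effect with the joint effect.

To isolate g, repeat both samples in osmotically matched sucrose, keeping everything else fixed. The saline difference minus the sucrose difference then gives j. Expect g near zero, because in low salt this gold binds and bends POPC with little leakage.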